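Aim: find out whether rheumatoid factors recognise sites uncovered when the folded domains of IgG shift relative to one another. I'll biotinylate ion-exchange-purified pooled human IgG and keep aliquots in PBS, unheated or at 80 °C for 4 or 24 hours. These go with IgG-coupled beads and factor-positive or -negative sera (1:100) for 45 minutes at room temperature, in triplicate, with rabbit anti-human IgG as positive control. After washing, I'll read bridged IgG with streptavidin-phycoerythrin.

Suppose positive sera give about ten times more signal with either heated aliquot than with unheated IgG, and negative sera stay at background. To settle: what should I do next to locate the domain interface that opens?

Before hunting for an interface, I need to ask what this assay assumes. Bridging assays are built around soluble, folded, monomeric antigen, so that each captured molecule brings similar label and similar valency. Would IgG still be like that after hours at 80 °C? Its CH2 and Fab domains typically unfold at around 70 °C, and CH3 at around 80 °C. I would expect extensive, irreversible unfolding and aggregation at both times.

Could aggregation alone give tenfold more signal? Easily, I think. Rheumatoid factors, mostly IgM, hold monomeric IgG weakly but grip clustered Fc through washing, and each captured aggregate carries many biotins. Negative sera would stay blank because they lack the bridge, while the rabbit antibody would only confirm that bridging works.

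So I wouldn't start mapping, because the likeliest reading is binding to denatured aggregates, with no evidence that folded domains have shifted. I would first run size-exclusion chromatography with light scattering, then test monomer and aggregate fractions at matched protein and biotin levels, alongside cross-linked unheated IgG as a valency control. I expect activity to follow the aggregates, with little monomer surviving. Only if gentler treatment gave a stable, demonstrably folded monomer with enhanced binding would I map it by hydrogen-deuterium exchange.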